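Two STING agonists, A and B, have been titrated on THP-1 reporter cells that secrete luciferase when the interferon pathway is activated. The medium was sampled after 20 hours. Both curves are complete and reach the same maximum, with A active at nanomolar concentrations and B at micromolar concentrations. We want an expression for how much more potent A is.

Accumulated luciferase sums all earlier secretion. If low doses act slowly, they contribute late, so EC50 falls with time. Hence the ratio is R(t) = EC50_B(t)/EC50_A(t). Defining each compound's shift as S = EC50(early)/EC50(late) gives

R(late)/R(early) = S_A/S_B.

One endpoint therefore suffices only when the shifts match. Unequal shifts can move R tenfold or more.

Measure full curves at 8 and 24 hours, and test log(S_A/S_B) against zero across independent experiments. If it differs, add times and report each ratio with its hour. Before interpreting the gap, compare STING phosphorylation onset at each compound's EC80, defined at a stated time.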